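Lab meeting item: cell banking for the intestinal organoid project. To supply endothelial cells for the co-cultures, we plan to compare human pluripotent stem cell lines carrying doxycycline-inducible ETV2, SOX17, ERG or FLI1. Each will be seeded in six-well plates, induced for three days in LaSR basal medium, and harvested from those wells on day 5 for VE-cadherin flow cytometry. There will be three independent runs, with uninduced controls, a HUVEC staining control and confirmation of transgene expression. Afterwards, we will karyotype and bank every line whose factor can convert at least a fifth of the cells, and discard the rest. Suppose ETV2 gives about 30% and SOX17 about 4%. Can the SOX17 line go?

Your rule is to keep any line whose factor can convert a fifth of the cells, so what matters is whether 4% is near the limit for SOX17. Three runs make a chance failure unlikely, the HUVECs show that the stain works, and confirmed expression excludes a silent transgene. I would believe 4% as the yield of this protocol.

The ETV2 result seems to show that the conditions are adequate, but ETV2 is a pioneer factor that directly activates endothelial genes and needs unusually little outside help. SOX17 depends much more on context, contributing to endoderm, germ cell or arterial programmes according to its partners and the signals present. LaSR basal medium supplies neither FGF2 nor VEGF, so success with ETV2 says little about whether SOX17 has what it needs.

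The cells also stay in their original wells for all five days, by which time they are likely to be crowded. Dense pluripotent cultures retain epithelial contacts and local signals that can restrain a change of fate. Cells primed by SOX17 might therefore become VE-cadherin positive only after dissociation and replating. That this would lift 4% above 20% is a conjecture, but density and growth factors can change differentiation yields severalfold, and none of your controls tests either. Repeating the same protocol would reproduce the same limitation each time.

Discarding the line now therefore carries a real risk of losing one that meets your criterion, while holding it costs a few vials. Keep it frozen and run one further comparison, with cells either left in place or replated at lower density on day 3, each with and without FGF2. Include ERG and FLI1 if they also fall short, and let the SOX17 line go only if it still stays below a fifth.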